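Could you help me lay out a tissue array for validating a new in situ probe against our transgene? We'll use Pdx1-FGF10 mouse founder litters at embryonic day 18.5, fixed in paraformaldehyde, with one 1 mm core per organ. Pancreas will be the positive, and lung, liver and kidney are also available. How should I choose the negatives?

Picking negatives by organ would mean trusting that a marker is absent wherever it hasn't been reported. Surveys miss things, especially in altered tissue. In inflamed skin, even several macrophage markers together also label cells that are probably something else. If your promoter likewise works in an extra organ, true signal will look like background, and you could discard a good probe.

With Pdx1-driven FGF10, lung is such an organ. Its slight early promoter activity can persist, probably because FGF10 maintains the expressing progenitors, and about half of founders develop malformed lungs. Take all your negatives from nontransgenic littermates. Treat founder lung as a likely positive, and replace its single core with sections through every lobe at several levels, since just one lobe may be involved.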